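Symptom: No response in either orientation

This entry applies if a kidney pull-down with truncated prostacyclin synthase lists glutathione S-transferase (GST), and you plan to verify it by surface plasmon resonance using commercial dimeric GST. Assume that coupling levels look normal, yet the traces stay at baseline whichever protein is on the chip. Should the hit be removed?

Explanation: Swapping orientations misses this interaction. Commercial GST on a chip binds the synthase after a brief pH pulse removes half the immobilized signal.

Action: Amine-couple GST beside an unrelated dimer, trying low density and light activation to favor single tethers. Record both levels. Test up to 25 µM synthase and, separately, an unrelated protein, avoiding acid regeneration.

If nothing binds, pulse both channels and return to running buffer. As a starting guess, use 10 mM glycine at pH 3 for 30–60 seconds, approaching pH 2 only if necessary. Both immobilized signals must halve. Otherwise, adjust the coupling or pulse and repeat before interpreting anything.

Reinject the synthase and the unrelated protein separately at 0.1–1 µM, raising both if needed.

Decision: Continued absence of binding lowers the hit's priority without excluding it. Similar gains in either control indicate nonspecific sticking. If only the synthase on GST gives a new response that rises with concentration, retain the hit and confirm it with a properly folded monomer that has never been pulsed.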